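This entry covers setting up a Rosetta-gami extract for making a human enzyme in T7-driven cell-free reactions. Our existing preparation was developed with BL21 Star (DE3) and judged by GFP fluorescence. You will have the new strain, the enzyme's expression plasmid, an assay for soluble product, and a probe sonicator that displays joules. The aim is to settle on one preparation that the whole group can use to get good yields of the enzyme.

Choose sonication energy together with run-off, a warm incubation of the clarified lysate. Run-off can be unnecessary or harmful after optimal lysis yet restore activity after excessive lysis, so testing it at one energy can give a misleading rule.

1. Harvest both exponential and stationary cultures, since growth phase also affects yield. Resuspend each in 1.3 ml of buffer per gram.
2. Sonicate 1 ml portions on ice using a 3 mm probe at 50% amplitude, alternating 10 seconds on and off. The doses below depend on these conditions, so recalibrate if you change them.
3. Deliver about 270, 540, or 1,070 J/ml to portions from each harvest. These doses bracket the expected optimum, and the highest reveals what an overtreated batch needs.
4. Add DTT to 3 mM and spin at 12,000 × g for 10 minutes at 4°C to remove debris.
5. Divide every supernatant so that both treatments share the same lysis. Flash-freeze half immediately. Hold the rest at 37°C for one hour, spin it again, and flash-freeze its supernatant.
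6. Run all twelve extracts in triplicate at 30°C for 20 hours. Measure the soluble enzyme itself, because GFP may favor a different extract.
7. For each energy and harvest, divide yield with run-off by yield without it. Expect values above one at the highest dose. Test the interaction between energy and run-off by ANOVA to see whether the benefit changes with dose.
8. Adopt the combination with the highest actual yield. A large ratio may reflect only partial rescue, and optimal energy without run-off is often best.
9. Confirm the choice with a fresh culture, because evidence for the rescue is limited and its size is uncertain.

Write the dose beside the run-off instruction in the final protocol, so that nobody applies one without checking the other.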